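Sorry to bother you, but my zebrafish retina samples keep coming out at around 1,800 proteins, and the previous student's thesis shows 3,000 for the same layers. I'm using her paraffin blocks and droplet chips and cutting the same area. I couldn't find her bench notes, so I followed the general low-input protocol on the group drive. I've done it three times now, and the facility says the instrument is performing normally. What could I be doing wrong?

You may well be doing nothing wrong. Three similar results suggest a systematic difference, most likely that the general protocol isn't designed for paraffin tissue or your chips. I'd consider these in order:

1. Heating may be insufficient to reverse the formalin crosslinks. Try 60 to 90 minutes at 95 °C before adding enzyme, keeping the droplet topped up, then digest overnight with fresh trypsin/Lys-C at 37 °C in a humid chamber. For hanging droplets, start with 40 minutes at 90 °C and a one-hour digest.

2. The analysis may differ. Match between runs, a spectral library, another zebrafish database or DIA instead of DDA can change counts considerably. Her 3,000 might also be a total across replicates.

3. General protocols often include the detergent DDM, which can lower counts in droplets hanging from Teflon, perhaps partly by destabilising them. If that's your setup, try 13 µL of plain 25 mM TEAB. This may not hold everywhere, so test it beside your current buffer.

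4. You may be collecting less tissue. The same area at 5 µm holds half as much as at 10 µm, so check her thickness and confirm that your pieces land in the droplet.

5. Dewaxing may be incomplete. Use fresh xylene and freshly cut sections, discarding the first few from the block.

Start by asking the facility for her raw files and searching them with your settings, separately from yours. If hers drop to 1,800, it's the analysis. If they hold and the acquisition method matches, test the heating and buffer changes separately against your current protocol on adjacent sections, five replicates each.

If the gap remains, ask your supervisor to put you in touch with her for the exact recipe.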